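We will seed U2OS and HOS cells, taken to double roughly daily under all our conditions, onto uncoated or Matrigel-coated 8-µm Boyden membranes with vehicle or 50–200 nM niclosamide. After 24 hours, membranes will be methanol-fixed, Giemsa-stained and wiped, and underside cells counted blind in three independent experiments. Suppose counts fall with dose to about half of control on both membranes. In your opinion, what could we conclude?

Underside counts depend on both the number of viable cells and the fraction that cross. Niclosamide uncouples mitochondria, so reduced growth or survival is a reasonable concern. With daily doubling, 100 control cells become roughly 200 during the assay. Halving the count through growth alone would require essentially complete arrest from the outset, or substantial killing. Even lengthening the doubling time from 24 to 30 hours would give about 175 cells, a deficit of only 13%. Since roughly daily doubling is taken to hold under all conditions, including treatment, cell number cannot explain the fall.

The other risk is counting the two membranes as evidence of separate effects. Cells crossing Matrigel must also move through the pores, so halving motility would by itself roughly halve both counts. The coated-to-uncoated ratio relative to control is 0.5 divided by 0.5, or about one, leaving no additional effect on matrix penetration to explain.

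Given the stated growth rates, the result supports dose-dependent inhibition of U2OS and HOS migration by niclosamide, reaching about 50%. Invasion through Matrigel falls correspondingly, and the reduced motility is sufficient to account for it.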